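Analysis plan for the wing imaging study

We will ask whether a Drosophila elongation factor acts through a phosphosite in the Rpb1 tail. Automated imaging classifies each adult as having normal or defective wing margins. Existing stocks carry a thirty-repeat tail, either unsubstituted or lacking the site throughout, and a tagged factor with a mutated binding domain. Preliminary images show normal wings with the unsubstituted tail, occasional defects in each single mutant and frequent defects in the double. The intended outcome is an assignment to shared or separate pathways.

The primary analysis will use flies with the native repeat number, and no assignment will be made before they are scored. The existing tail is shortened, which makes the existing double a triple mutant. Lost repeats can convert epistasis into strong synergy. Neither normal control wings nor agreement between long and short site-only mutants excludes this, because neither tests length when the factor is impaired.

1. We will synthesize a native-length tail lacking the site throughout and introduce it at the endogenous locus.

2. We will image all eight combinations of length, site and factor, treating independent crosses as replicates. The short, unsubstituted tail with the mutant factor will show whether truncation alone drives the interaction.

3. We will analyze each length separately. Provided background defects are negligible, single-mutant frequencies a and b predict a + b − ab under independence and about max(a, b) under epistasis. We will report intervals across crosses. These predictions lie close together at low frequencies, and data compatible with both will be reported as unresolved.

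4. We will interpret epistasis at native length as support for a shared pathway, especially if binding evidence agrees. Synergy restricted to the short tail will mean that length buffers the combined defect. Synergy at both lengths will favor separate contributions, with the caveat that partial-function alleles in one pathway can synergize.

5. We will seek hidden effects of shortening by comparing the tails in a background sensitized for wing defects. Complete deletion will not serve as a substitute, since an absent array need not behave like a short one.

6. We will score bristle defects as a second phenotype. Tagged wild-type factor will be combined with every tail allele so that a tag effect is not credited to the binding mutation.

Evidence for reversal by length is limited to one yeast protein pair. These comparisons will establish whether it applies to ours.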